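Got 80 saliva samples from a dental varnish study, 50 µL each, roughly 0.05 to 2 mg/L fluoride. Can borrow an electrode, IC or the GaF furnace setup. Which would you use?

I'd use the GaF furnace. It needs only 5 to 10 µL per firing, so you can run replicates, and 0.05 mg/L is within reach if your blanks are clean.

Vortex, centrifuge and dilute 20 µL of supernatant with 80 µL of water, keeping the rest for repeats. That gives 10 to 400 µg/L, so the highest samples may need further dilution, and the lowest may need less to clear the gallium reagent's fluorine blank. Measure at 211.248 nm in a zirconium-coated tube with gallium reagent, starting near 550 °C for pyrolysis and 1300 °C for molecule formation, since extra heat increases phosphate and calcium interference. First check the quantification limit and spike recovery on spare pooled saliva, and use matrix-matched standards if recovery falls outside about 90 to 110%.

The electrode is better if your protocol specifies ionic fluoride, since GaF also sees bound fluorine. You would need a microdrop or inverted electrode arrangement, with one part TISAB III to ten of sample, and the lowest samples will settle slowly. IC is my last choice, because protein removal costs sample and acetate and lactate elute close to fluoride.

Spin every sample identically, since a fleck of varnish can swamp the result, and load small batches in conical cups to limit evaporation.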